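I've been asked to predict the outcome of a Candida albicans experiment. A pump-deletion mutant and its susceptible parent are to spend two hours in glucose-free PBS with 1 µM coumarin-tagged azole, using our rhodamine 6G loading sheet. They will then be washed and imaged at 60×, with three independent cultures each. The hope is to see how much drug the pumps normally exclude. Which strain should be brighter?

What bothers me is the assumption that closing the exit guarantees a full cell. That holds only if the molecule gets in and stays through washing, and a recipe proven with a different molecule can't promise either.

Starvation closes the exit here, and rhodamine would duly build up. The azole doesn't give a visible signal in PBS even in susceptible cells with their pumps idle, so I expect both strains to be dark. We might conclude that the deleted pump never handles this drug. Nor can I fix it with glucose, since the missing ingredient is probably growth.

I'll replace the rhodamine sheet with loading in YPAD: overnight cultures diluted 1:50, two hours of shaking at 30 °C, then 1 µM probe added directly for two hours. PBS comes in only for washing and mounting, and the parent must be visibly labeled. Since I'm also dosing these cells with an antifungal, late brightness could be self-inflicted, probably through leaky membranes. I'll run both strains over time beside the weaker enantiomer, and compare them before the potent probe pulls away.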